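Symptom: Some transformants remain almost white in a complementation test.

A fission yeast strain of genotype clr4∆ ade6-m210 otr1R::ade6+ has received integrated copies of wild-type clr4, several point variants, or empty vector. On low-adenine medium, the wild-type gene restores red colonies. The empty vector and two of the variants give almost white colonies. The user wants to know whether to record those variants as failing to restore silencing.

Interpretation: Record both variants as failing to restore reporter silencing. The plates are behaving as expected.

Near-white colonies call for a different reading in strains with ade6-DN/N at the endogenous locus. Loss of Clr4 leaves those strains distinctly pink, so extra whiteness suggests another cause, such as altered chaperone function, altered transcription or a block in pigment production. This host carries ade6-m210, in which uncomplemented clr4∆ is normally faint pink or nearly white. The variants also look like the empty vector, so there is no extra whiteness to explain.

Action: Finish the test in the usual way.

1. Restreak independent transformants beside the wild-type and empty-vector controls. Colony shades have not been consistent from lab to lab, so check the match on a single batch of your own medium.
2. Verify integration and protein expression, since an absent protein also fails to complement.
3. If you intend to claim loss of methylation, measure H3K9me2 by ChIP at dg and tlh against act1, using the empty-vector strain to define background.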